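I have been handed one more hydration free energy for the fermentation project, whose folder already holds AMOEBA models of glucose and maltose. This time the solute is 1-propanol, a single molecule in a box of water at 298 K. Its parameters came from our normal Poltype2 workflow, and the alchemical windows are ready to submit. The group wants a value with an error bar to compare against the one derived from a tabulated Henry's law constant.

A hasty result would overstate propanol's attraction to water if I copied over the special treatment that glucose needs. Scaling hydroxyl oxygen quadrupoles to 0.6–0.7 leaves glucose about 4–6 kcal/mol less negative than its commonly used, though uncertain, reference. For dilute glucose I would therefore keep them at full strength, accepting worse diffusion in concentrated solutions. But propanol is a small alcohol, exactly the kind of molecule the scaling was tuned for. I will leave the usual scaling in place, submit three replicates, and report their mean and spread.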